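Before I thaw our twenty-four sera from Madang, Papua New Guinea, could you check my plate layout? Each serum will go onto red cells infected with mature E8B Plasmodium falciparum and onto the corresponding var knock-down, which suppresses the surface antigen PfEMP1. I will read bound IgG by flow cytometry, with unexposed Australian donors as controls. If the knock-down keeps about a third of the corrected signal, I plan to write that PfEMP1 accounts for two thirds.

Make room on the plate for a matched E8B knockout of SBP1, a protein needed to traffic PfEMP1. With Papua New Guinean sera, E8B cells lacking SBP1 bind only about half as much IgG as the knock-down. Your supposed two thirds would become about five sixths just by changing the reference line.

Bring all three lines to the pigmented trophozoite stage and stain with sera at 1:10. For each well, take the infected cells' geometric mean fluorescence minus that of the uninfected cells. Then deduct the Australian donors' mean for that line. With P for parent, K for knock-down and T for knockout, work out (P − K)/P and (P − T)/P.

The extra binding probably reflects PfEMP1 that survives the knock-down, though you should look for it by specific surface staining or adhesion before leaning toward the higher figure. Mild trypsin is an established substitute for the knockout in the 3D7 strain, but for E8B I would request the knockout now and present both figures for every serum where they differ.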